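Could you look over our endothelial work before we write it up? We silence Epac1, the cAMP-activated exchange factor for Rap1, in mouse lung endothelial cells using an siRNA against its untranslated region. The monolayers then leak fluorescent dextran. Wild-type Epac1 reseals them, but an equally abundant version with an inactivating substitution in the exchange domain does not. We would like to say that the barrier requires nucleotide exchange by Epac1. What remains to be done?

A failed rescue reflects everything a substitution does to a protein, including changes in shape and binding that a blot cannot show. Your mutant might have lost a junctional partner along with its activity, as might any other mutant in that domain. I would proceed as follows.

1. Block activation from the regulatory region by replacing one residue that directly contacts cAMP. Leave the hinge and domain interfaces alone. This is your most valuable new construct.
2. Make a fragment that lacks the exchange domain and keeps the interaction domains complete.
3. Express both alongside your existing constructs at matched levels after silencing.
4. Measure Rap1 loading at rest and after an Epac-selective cAMP analog, with an empty-vector baseline. List those values beside dextran leakage.

If an inactive variant reseals the monolayer, exchange is probably dispensable despite your first mutant. Bulk pull-downs can miss a little activity at junctions, so seek confirmation with the fragment in knockout cells. If every route fails, your claim gains support but falls short of proof. Until then, describe the requirement as unresolved.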